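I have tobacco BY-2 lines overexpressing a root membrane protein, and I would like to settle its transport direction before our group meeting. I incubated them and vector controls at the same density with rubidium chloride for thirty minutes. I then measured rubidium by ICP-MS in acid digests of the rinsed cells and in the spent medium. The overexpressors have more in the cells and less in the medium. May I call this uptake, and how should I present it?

Yes, your data support net uptake. A higher cellular reading can point the wrong way when cells rapidly convert an organic substrate into conjugates that the assay misses. With a phenolic, for example, export can lower the total inside while raising the free portion. Rubidium is an elemental ion that cells do not conjugate, and ICP-MS of a digest counts it wherever it was stored. Your readings are already totals.

1. Subtract blanks and use the sample volumes and dilutions to obtain moles of rubidium per culture.
2. Add the cell and medium amounts, and confirm that the sum is close to the dose in both groups.
3. Divide the cell amount by that sum to get the share retained.
4. Plot this share for each independent line and control, showing the replicates, with the medium amounts alongside.

If recovery is comparable and the increase holds across replicates, tell your group that overexpression increases net rubidium uptake. You need no further chemical analysis to say so.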